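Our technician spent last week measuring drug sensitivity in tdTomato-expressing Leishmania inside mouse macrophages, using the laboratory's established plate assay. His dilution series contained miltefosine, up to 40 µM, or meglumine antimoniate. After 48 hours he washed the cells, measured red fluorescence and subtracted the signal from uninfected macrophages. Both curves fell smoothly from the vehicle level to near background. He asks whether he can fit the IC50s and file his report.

Yes, he can. Red readings become misleading when a test compound contributes light of its own, as flavonol aglycones can in macrophages at tens of micromolar, even after washing. Those compounds need stained amastigote counts. His wells received only miltefosine or meglumine antimoniate, neither of which fluoresces in this channel, so extra microscopy is unnecessary. He should calculate inhibition from his corrected readings as 100 × (1 − treated signal/vehicle signal). Since both series span 50% inhibition, he can fit them by nonlinear regression and report the IC50s as usual.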